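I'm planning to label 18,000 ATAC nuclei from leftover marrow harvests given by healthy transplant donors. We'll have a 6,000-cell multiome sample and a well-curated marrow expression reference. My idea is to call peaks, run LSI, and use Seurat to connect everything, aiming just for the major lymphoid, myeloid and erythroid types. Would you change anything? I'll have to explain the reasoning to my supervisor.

Replace the peak matrix with gene activity for the transfer, keeping the multiome sample as your bridge. In healthy human marrow, peaks lead to more errors in major cell types, with PLS regression as well as Seurat.

For both the bridge and your 18,000 nuclei, add up fragments within each gene and, by convention, 2 kb upstream. Use the same gene boundaries and normalize identically. Calculate the bridge's ATAC reduction from this matrix, project your nuclei into it, and then run the label transfer.

You can tell your supervisor that the effect is better established than its cause. Any one peak has very few counts per cell, so combining them probably yields a less noisy signal. That remains a hypothesis. Peaks could also be held back by their tuning or by the size of the bridge, and simply comparing the two inputs' error rates wouldn't separate these explanations.

None of that alters the starting choice. Label with gene activity, and bring out the peaks afterwards for questions about particular regulatory elements.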